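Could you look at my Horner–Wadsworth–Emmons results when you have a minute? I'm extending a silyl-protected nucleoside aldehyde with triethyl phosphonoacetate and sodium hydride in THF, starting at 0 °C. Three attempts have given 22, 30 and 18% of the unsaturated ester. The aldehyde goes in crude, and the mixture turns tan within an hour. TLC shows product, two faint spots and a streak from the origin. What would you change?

I would drop the sodium hydride first. The tan color and streak suggest base-induced decomposition, since these aldehydes readily eliminate, epimerize and lose the nucleobase. Instead, stir the crude aldehyde with 1.3 to 1.5 equivalents of (carbethoxymethylene)triphenylphosphorane in dichloromethane at room temperature overnight. It gives mainly the same E ester without added base.

If triphenylphosphine oxide would be hard to separate, keep the phosphonate and use Masamune–Roush conditions. Premix 1.5 equivalents each of phosphonate and well-dried lithium chloride with 1.2 of Hünig's base in acetonitrile, add the aldehyde at 0 °C, and let it warm.

The next suspect is the crude aldehyde, which may be hydrated, carry acidic oxidation residues or have already decomposed. Wash it with bicarbonate, coevaporate with dry toluene and use it that day. Take an NMR with an internal standard beforehand, remembering that hydrate makes the aldehyde signal misleadingly small.

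To tell these apart, split one batch between the ylide and your present conditions. A good ylide result implicates the base, while two poor results point to the oxidation. In that case, try Dess–Martin oxidation with the ylide added to the same flask afterward. LC-MS of the faint spots also helps, as loss of silanol indicates elimination and an unchanged mass indicates an isomer.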